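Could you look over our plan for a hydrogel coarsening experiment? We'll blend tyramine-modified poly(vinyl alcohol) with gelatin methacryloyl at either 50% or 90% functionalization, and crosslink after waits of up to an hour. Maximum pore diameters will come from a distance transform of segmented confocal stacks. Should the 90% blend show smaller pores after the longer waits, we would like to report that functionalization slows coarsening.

Look inside the pores before making that claim. After long separation, highly functionalized blends of this kind trap matrix droplets, and their automated diameters fall below manual ones. The transform takes each droplet for a wall: a central one of diameter d reduces a spherical pore of diameter D to (D − d)/2, even in a flawless mask. A gap between your blends could come from droplets alone, or from droplets together with a real size difference.

Examine the latest stacks of both blends, following islands through depth to exclude struts. Measure pores containing droplets by hand across their whole width, and distinguish these less precise values in your figure. Include droplet-free stacks to check for an offset between hand and software.

For automation, it is worth testing a 3D fill of completely enclosed islands on copies of every condition's masks. It misses droplets at the stack edges, so compare it with your hand values. Retain the original masks for phase fractions.

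Report slower coarsening only if the gap survives remeasurement.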